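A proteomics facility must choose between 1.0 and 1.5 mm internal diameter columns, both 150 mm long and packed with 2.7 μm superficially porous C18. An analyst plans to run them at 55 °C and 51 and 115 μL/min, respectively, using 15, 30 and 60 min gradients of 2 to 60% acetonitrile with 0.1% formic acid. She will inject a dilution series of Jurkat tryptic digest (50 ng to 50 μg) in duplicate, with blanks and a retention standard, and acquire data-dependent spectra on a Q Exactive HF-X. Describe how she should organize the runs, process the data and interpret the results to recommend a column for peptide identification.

Follow a peptide through your experiment. It first waits in the autosampler, where it may stick to the vial, especially at the lowest concentrations. Hours of unequal waiting could bias results, but fresh, chilled, low-binding aliquots should keep this small. It then focuses on the C18 and experiences the same linear velocity in either column, because your flows scale with cross-section. Minutes in warm formic acid should leave it essentially intact. It exits the wider column roughly 2.25 times more dilute, but less affected by tubing dispersion.

At 50 μg, abundant peptides may crowd the narrower bed and broaden. That is a capacity difference worth measuring, and your lower loads will remain informative. Automatic gain control limits ion overfilling, so an identification plateau will more likely reflect sequencing speed.

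Your design is sound. Run ascending loads within each gradient, bracketed by blanks and standards, and alternate column blocks between duplicates. Keep injection volume and acquisition settings constant, tuning the source for each flow. Search everything identically at 1% FDR without match-between-runs, then plot unique peptides, intensity and peak width against load. Expect 1.0 mm to win at low loads, with the gap narrowing at high loads. Recommend it unless 1.5 mm matches it at your usual load and offers better pressure or retention stability.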